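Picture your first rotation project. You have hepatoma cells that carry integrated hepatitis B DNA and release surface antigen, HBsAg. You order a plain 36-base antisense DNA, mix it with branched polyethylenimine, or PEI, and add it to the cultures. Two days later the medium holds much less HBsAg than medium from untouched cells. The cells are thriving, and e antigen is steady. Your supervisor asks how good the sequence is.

You cannot answer yet. Short DNA packaged in branched PEI can remove about half the secreted HBsAg without targeting anything, harming cells or changing e antigen. Polymer alone, naked oligo and PEI with plasmid all miss this. So make the identical complex with an irrelevant 36-mer, keeping chemistry, strandedness, dose and mass ratio constant. Divide your antisense signal by that control's signal and subtract from one. That estimates what the sequence contributes. The evidence is narrow, so measure this baseline yourself, and see whether your knockdown survives a change of carrier.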